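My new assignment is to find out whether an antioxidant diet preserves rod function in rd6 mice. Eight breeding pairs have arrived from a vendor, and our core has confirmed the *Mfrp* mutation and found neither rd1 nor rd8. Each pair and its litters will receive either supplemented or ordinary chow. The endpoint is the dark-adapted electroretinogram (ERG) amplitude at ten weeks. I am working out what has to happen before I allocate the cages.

What worries me is that diet will be tied to parentage. Vendor rd6 mice can harbor *Pde6b* rd10, an exon 13 change invisible to our exon 7 rd1 test. One pair of carriers would give about a quarter of its pups flat ERGs at ten weeks, where rd6 alone only reduces the response. Whichever diet that pair did not receive could look protective.

So I will have exon 13 amplified and Sanger sequenced in all sixteen adults now. At c.1678 on the coding strand, C means clear, C plus T means carrier, and T means homozygous. Only clear rd6 homozygotes get allocated, and the rest get replaced. I will store their DNA and put replacements through the full panel too.

I also want OCT of the pups at four and six weeks, continuing in later litters. Early detachment or loss of the outer nuclear layer in some would point to a mutation I have not tested for.

Frequency is unknown, as the evidence involves just one colony, but checking costs far less than repeating the feeding experiment.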